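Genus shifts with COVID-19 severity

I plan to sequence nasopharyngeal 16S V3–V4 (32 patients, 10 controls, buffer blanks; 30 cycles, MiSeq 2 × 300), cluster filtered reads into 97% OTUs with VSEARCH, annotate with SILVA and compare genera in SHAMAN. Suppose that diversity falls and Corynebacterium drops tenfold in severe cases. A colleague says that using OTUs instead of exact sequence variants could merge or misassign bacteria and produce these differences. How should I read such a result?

Your colleague is right that 97% clustering merges related sequences, but what matters is whether it moves reads between genera. Most merging joins strains or species within a genus, and you would add those together for a genus comparison even with exact variants. To manufacture a tenfold drop, clustering would have to put about 90% of the Corynebacterium reads under another name, specifically in severe cases. Corynebacterium is readily recognised from V3–V4, and all samples go through the same clustering and annotation, so that is very unlikely. Diversity values do depend on the unit counted, but clustering would generally compress fine differences in all groups, and is unlikely to invent a clear decline.

A separate concern is that nasopharyngeal swabs contain little bacterial DNA, so reagent contaminants can become prominent after 30 cycles. To dilute Corynebacterium tenfold on their own, however, they would have to make up about 90% of the reads in severe cases. Comparing those samples with your buffer blanks should make anything that large obvious.

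The more relevant limit is what the difference means. Sequencing measures relative abundance, so a bloom of another organism could lower both diversity and the Corynebacterium share without any loss of Corynebacterium cells. Severe cases may also have had more antibiotics or respiratory support. Either could contribute substantially, but both would be explanations for a real difference in composition.

I would read the result as a real association between severe disease, lower diversity and a roughly tenfold lower relative abundance of Corynebacterium in your cohort. Your OTU pipeline is adequate for that claim, and rerunning with exact variants should give much the same genus pattern. The result would not identify the species involved, demonstrate an absolute loss, or show that the shift causes severe disease.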